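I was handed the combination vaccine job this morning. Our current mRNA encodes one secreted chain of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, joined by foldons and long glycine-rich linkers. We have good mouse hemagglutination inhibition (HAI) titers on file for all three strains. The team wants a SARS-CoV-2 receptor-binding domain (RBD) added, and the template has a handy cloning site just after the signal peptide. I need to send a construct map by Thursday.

I should pass up that site, because using it would put the RBD ahead of B HA. An upstream domain can lower HAI titers against B, and sometimes against neighboring H3, even with flanking foldons and long linkers. My map will read signal peptide, B, H3, H1, RBD. I can keep a foldon at each junction, since repeats are workable, but they won't make the positions interchangeable. The evidence for this order is thin, so I'll immunize alongside our current fusion and compare HAI against all three strains.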